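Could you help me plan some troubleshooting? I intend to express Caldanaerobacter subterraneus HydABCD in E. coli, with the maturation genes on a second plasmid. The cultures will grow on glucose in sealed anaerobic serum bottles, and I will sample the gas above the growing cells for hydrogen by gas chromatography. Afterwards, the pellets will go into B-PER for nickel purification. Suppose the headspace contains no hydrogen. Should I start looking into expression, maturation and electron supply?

Check first that the cells are making all four subunits and the maturation proteins. Take samples before and after induction, and examine them by immunoblotting or mass spectrometry.

B-PER does matter when you assay extracted HydABCD, since it gives protein that purifies but has very little activity. Your gas sample, however, comes from intact cells before they meet any lysis reagent. Extraction cannot explain an empty headspace, and your three suspects are the right ones.

Confirm with a hydrogen standard that the chromatograph responds and that the bottles hold the gas. Then verify that the second plasmid is retained and supplies HydE, HydF and HydG, that the medium provides enough iron and cysteine, and that the culture stays anaerobic during induction. If those checks pass, turn to electron supply. Even a fully matured enzyme needs suitable reduced donors, so check glucose consumption and whether the host provides compatible electron carriers.

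Set up induced, uninduced and empty-vector bottles, and work through expression, maturation and electron supply in that order.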